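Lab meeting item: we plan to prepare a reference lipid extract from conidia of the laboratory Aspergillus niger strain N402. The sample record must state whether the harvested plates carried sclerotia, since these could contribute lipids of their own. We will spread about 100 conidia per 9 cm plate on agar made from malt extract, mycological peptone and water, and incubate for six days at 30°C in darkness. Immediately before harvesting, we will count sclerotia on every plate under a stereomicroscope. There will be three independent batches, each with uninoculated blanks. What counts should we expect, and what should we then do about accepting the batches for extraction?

We start with what this strain does on this medium. Some Aspergillus niger isolates make sclerotia under particular conditions, such as on certain fruit-supplemented media, and some mutants make them readily. As far as we recall, N402 does not on ordinary malt extract agar. Darkness can favor sclerotia in aspergilli, but is unlikely to be sufficient here. With about 100 colonies per plate at 30°C, we should have a confluent, heavily conidiating culture by day six, and a count of zero.

Now we ask how a recorded zero could turn out to be wrong. The most plausible way is that sclerotia were hidden beneath the black conidial heads. However, mature sclerotia are pale, compact bodies, typically around half a millimeter or more across, and N402 has short conidiophores, so they should stand out under a stereomicroscope. Tiny initials could escape us, but they would have little mass and would mostly stay with the mycelium when we collect the conidia. For appreciable lipid carryover, an unlikely structure would have to be abundant, overlooked and harvested.

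Could sclerotia develop after day six? Perhaps on much older plates, but we count immediately before harvesting, so later development has no bearing on the sample. Could we miss an occasional productive plate? We inspect every plate in three independent batches, so there is no subsampling gap, and the blanks check for contamination from the medium.

We might also worry that zero is uninformative without a sclerotium-producing positive control. That would matter if we were claiming that N402 cannot form them. Our record only needs to say whether these plates carried any, and direct inspection answers that.

The risk of sclerotial lipids entering the extract is very low, so we go ahead as planned. We expect zero on every plate and, if the counts agree and the blanks are clean, we record that no sclerotia were observed at harvest and accept all three batches.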